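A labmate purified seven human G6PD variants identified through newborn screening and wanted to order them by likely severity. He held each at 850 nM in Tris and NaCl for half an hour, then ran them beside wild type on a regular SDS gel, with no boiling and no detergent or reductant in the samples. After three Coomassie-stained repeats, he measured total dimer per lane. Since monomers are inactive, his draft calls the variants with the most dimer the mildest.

Bands like these arise when folded enzyme first meets SDS inside the apparatus, so they record resistance to dissociation. Healthy G6PD largely separates, leaving only around 30% dimer. Variants that bind structural NADP+ poorly can form a dysfunctional dimer that survives and travels more slowly. His ranking could thus label the severest variants mildest.

He should remeasure the images with four boxes per lane, covering the monomer and the top, middle and bottom bands around 116 kDa. Each fraction is that box's background-subtracted signal divided by the four-box total. He should compare fractions across repeats with his own wild type, using one-way ANOVA and Dunnett's test.

Raised top dimer together with lowered monomer marks a suspect variant. More top dimer can provisionally count as worse, though evidence for a graded scale is thin. Normal-looking variants stay tied until specific activity and thermostability separate them.

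Experience elsewhere is mixed, so he should test this reading with a K403Q defective control, activity assays and size-exclusion chromatography. The mobility difference should also vanish after full denaturation.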